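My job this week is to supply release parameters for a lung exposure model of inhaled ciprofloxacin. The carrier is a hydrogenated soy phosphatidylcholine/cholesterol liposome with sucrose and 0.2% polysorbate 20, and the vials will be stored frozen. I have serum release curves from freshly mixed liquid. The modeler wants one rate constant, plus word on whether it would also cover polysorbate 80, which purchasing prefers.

Ordinarily I would fit one constant to the existing curves, but that describes a liquid nobody will receive. Freezing crystallizes the trapped ciprofloxacin and lowers the dissolved concentration driving release. After thawing, polysorbate 20 mainly contributes an immediate burst, while the rest leaves at roughly half the rate of ordinary unfrozen liposomes. One constant would miss both features.

Nor can I extend the answer to polysorbate 80, which agglomerates this lipid on freezing even with sucrose. Brij 30 is a workable alternative. Nobody knows why they differ, so any substitute needs a test freeze.

I need new curves, made this way:

1. I will dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sugar to lipid by weight.
2. I will add polysorbate 20 at 0.05%, 0.1% and 0.2%, keeping unfrozen and surfactant-free frozen controls.
3. After mixing and thirty minutes of equilibration, I will freeze 1 mL aliquots in liquid nitrogen.
4. I will thaw at room temperature, vortex, and inspect immediately and at thirty minutes, rejecting anything with deposits or increasing cloudiness.
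5. I will assay promptly in 50% serum at 37°C, since leaked drug can crystallize within a day at pH 6.

The modeler then gets two inputs. The burst, B, is the percentage free after thawing, probably around a third of the dose at 0.2%. The slow phase comes from 100 × (R30 − R0)/(100 − R0), where R0 and R30 are the percentages free at zero and thirty minutes.

Finally, I will overlay B + (1 − B/100) × F(t), where F(t) is percentage release from the surfactant-free frozen control. A match means that control can describe the slow phase. My expectations rest on limited in vitro evidence, so I will supply our own measurements and flag that lungs may behave differently from serum.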